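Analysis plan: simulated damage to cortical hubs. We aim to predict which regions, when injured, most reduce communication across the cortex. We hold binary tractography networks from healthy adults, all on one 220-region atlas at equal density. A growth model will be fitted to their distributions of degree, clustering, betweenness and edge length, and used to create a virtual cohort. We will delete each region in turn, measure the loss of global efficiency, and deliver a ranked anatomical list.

The final list names specific regions, so the virtual brains must have their hubs and shortcuts in the correct places. The customary fit statistic, max(KS), which is the worst gap among the four cumulative distributions, cannot guarantee this. It responds chiefly to errors in short edges, whereas errors in long edges do more to relocate hubs. We will therefore validate the cohort before simulating any injury.

1. We will progressively swap empirical edges for absent ones of similar length, moving each once, in shortest-first, longest-first and random order. Averaging 30 runs, we will track all four gaps and the degree correlation to learn how much hub displacement a good score can conceal.
2. We will calculate recovery, defined as shared edges over empirical edges, and the proportion of false generated edges, in length classes divided at 30 and 90 mm. The longest class will be judged on its own.
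3. We will require max(KS) and regional degree rank correlation to fall within the range seen between pairs of our participants.

If long edges or hubs are poorly reproduced, we will run the deletions on the measured networks instead.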